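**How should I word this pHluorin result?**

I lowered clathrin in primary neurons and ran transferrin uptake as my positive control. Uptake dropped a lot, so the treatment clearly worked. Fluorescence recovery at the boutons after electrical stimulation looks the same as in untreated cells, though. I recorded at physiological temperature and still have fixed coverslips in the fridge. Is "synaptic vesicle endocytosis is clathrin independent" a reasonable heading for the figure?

Not yet. Your control shows that you removed enough clathrin to impair transferrin uptake, and synapses can get by on much less. Expect nearly normal retrieval with a quarter left, but a severalfold slowdown around an eighth. Warm recordings offer no guaranteed escape.

Start by staining those coverslips. Subtract background and divide the somatic clathrin signal in treated cells by that in untreated neighbors. Then build a series reaching at least 90% loss, sampling daily once you approach 70%.

At each point, measure uptake and retrieval. Use (F − baseline)/(peak − baseline) for the traces and take the initial decay slope. Above all, plot both readouts against the clathrin remaining. Other groups have had mixed results, so this is how you check whether your neurons have such a threshold.

If a block appears, confirm wild-type rescue, unchanged levels of other endocytic proteins, and quenching by external acid. If none appears, head the figure "Retrieval tolerates clathrin depletion" and state the measured percentage.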